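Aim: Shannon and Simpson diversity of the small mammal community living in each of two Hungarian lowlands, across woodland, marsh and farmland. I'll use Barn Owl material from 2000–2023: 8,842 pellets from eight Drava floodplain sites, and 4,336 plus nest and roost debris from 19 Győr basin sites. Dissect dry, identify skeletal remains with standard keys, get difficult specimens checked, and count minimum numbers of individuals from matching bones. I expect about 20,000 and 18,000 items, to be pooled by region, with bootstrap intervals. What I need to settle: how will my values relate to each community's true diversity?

Let's start with what Shannon and Simpson assume: individuals enter our sample in proportion to their abundance in the community. Ours were chosen by Barn Owls, which hunt mainly over open ground at night and take prey of manageable size. Open-country voles and many shrews are readily caught, while woodland, arboreal, burrowing and large species are underrepresented.

Is that enough to matter? Suppose, for illustration, that four species are equally common, but owls take them at 70, 10, 10 and 10 percent. Shannon falls from 1.39 to 0.94, and Simpson diversity (one minus the summed squared proportions) from 0.75 to 0.48. Strong selection is plausible because our target includes woodland and marsh. With about 20,000 items, bootstrapping individuals just gives us tight intervals around the diet's value.

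Would the bias cancel between regions? We can't assume so. Pooling 19 Győr sites can capture more habitat turnover than eight Drava sites, and only Győr includes debris, which can lose delicate bones and overrepresent prey brought to nestlings.

So our values will measure the diversity of Barn Owl prey, and will be biased estimates of community diversity. They will most likely run low where common voles dominate the catch, but pellets alone cannot establish the size or direction of the error, or even the true regional ranking. We should report prey diversity, compare pellets only over matched years and site numbers, and bootstrap by site. To reach the communities themselves, we need habitat-stratified trapping and complementary surveys, corrected for detectability.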